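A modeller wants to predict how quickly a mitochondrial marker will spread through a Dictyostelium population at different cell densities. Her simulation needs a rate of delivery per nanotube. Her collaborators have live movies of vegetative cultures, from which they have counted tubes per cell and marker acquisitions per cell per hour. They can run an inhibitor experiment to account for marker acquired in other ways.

Acquisitions arise from tubes and from everything else. With n tubes per cell, a delivery rate k per tube and a background b, the observed rate is R = kn + b.

If a drug changes only tube abundance, to n′, then

R − R′ = k(n − n′).

The familiar estimate k = (R − R′)/n thus requires n′ ≈ 0. Disrupting actin does not guarantee this. In Dictyostelium, 10 µM latrunculin B gives n′ ≈ 25n, perhaps through microtubule support. If the induced tubes delivered equally well, the estimate would be about −24k, making every prediction meaningless. Latrunculin A also leaves n′ above zero.

Obtain R′ with 50 µM cytochalasin D, applied for 20–60 minutes at 22 °C and maintained during recording. Test n′ by live counts in vehicle, cytochalasin, latrunculin B and both drugs, using equal DMSO and about 1,000 cells apiece. Apply the formula only if latrunculin reveals many tubes and cytochalasin removes them, both alone and in combination.

Cytochalasin's effect on delivery remains unverified, and it may lower b by hindering engulfment or movement. Treat k as provisional, and check it against directly observed crossings before simulating spread.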